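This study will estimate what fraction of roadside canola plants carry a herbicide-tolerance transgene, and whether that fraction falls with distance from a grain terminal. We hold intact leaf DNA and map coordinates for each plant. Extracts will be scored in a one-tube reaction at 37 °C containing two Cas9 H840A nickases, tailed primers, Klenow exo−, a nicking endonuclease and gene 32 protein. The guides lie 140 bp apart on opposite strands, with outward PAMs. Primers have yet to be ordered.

**Primer qualification.** Prevalence will be underestimated if carriers fail to amplify, so this stage takes priority. Each primer will comprise a nicking-site tail, about 16 flap-binding bases and a 3′ overhang reaching into the DNA between the guides. We will extend that overhang until its own nearest-neighbor Tm exceeds 50 °C, typically at 15–25 bases.

Whole-primer Tm will not count toward acceptance. Klenow appears unable to pass the far Cas9, leaving first copies that offer the returning primer only its overhang to pair through. Gene 32 protein loosens that contact, so an apparently stable primer can make a transgenic plant look negative.

**Scoring.** Because the cutoff is empirical, we will first confirm detection in dilutions of known transgenic DNA. Calls will rely on probes against the amplicon's center, since primer dimers increase at low input. Every run must include a carrier that scores positive, plus conventional canola and Cas9-free controls that score negative.

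**Estimation.** Using only valid runs, we will report the positive fraction with a confidence interval and fit a logistic regression on distance, allowing for clustering by site.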